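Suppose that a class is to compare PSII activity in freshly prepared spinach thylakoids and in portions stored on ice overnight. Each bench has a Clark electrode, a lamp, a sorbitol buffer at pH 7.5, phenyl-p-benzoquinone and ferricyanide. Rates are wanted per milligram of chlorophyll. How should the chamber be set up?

An electrode records gains minus losses, so it understates production whenever the sample takes back much of its product. This requires a substantial consuming reaction under the assay conditions. Pine thylakoids have one, driven by light and persisting with these acceptors, and must therefore be purged with nitrogen before and just after they enter the chamber.

The class is using spinach, in which purging makes little difference, so the conventional assay serves. Fill the calibrated chamber with air-saturated buffer containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, and supply an uncoupler such as 5 mM ammonium chloride for both samples, since unfrozen thylakoids can build a proton gradient that slows oxygen evolution. Add equal amounts of chlorophyll in darkness, seal, record the drift and illuminate. Take the initial linear slope, correct it for drift, and compare fresh with stored material.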